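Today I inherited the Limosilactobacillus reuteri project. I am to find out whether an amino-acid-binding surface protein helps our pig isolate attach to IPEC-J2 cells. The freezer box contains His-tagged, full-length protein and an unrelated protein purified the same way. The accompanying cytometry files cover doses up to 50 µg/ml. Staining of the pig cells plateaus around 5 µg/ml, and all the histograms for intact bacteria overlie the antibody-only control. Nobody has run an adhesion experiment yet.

Bacterial counts in a competition assay reflect any attachment the added protein creates, minus the attachment it blocks. It creates attachment when it can hold a bacterium and a host cell at once, and that can be enough to turn an expected fall into a steep rise. If this protein bound both, I would need to cut it down to a piece that recognized only the host.

The files settle that question. The bacteria show no staining even at the top dose, while the pig cells show that the tag is readily detected. With nothing to hold the bacterial end of a bridge, I gain nothing from new constructs. I will use the protein in the box.

First, I will set up matching IPEC-J2 monolayers and grow the bacteria as they were grown for cytometry. I will test 0.1, 1, 5 and 10 µg/ml, which takes me past the plateau. The unrelated protein gets the same series, and a few wells get only buffer.

Next, I will add protein and bacteria at the same time, leave them for an hour, wash evenly and count the bacteria on each cell. I want replicate wells and repeats on separate days.

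For each dose, my ratio R will be bacteria per cell with the candidate divided by bacteria per cell with the unrelated protein. I will plot percent inhibition, 100 × (1 − R), against concentration.

If inhibition grows with dose, I can take it at face value: the protein covers sites this strain uses. I still could not exclude paralogs sharing them, so I should ask whether deletion and complementation are practical in this isolate.

If the curve stays flat through saturation, I will suspect that other adhesins are sufficient on these cells and repeat the work on another intestinal line. My first job tomorrow is to seed the plates.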